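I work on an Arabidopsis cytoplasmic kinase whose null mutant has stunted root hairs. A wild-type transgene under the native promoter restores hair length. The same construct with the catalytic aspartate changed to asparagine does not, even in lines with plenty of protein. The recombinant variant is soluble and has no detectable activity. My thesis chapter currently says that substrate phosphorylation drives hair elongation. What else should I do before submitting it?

Your most useful addition is another inactive substitution. The asparagine change may have disturbed a shape needed for partner binding, and neither solubility nor abundance would reveal that.

Mammalian PKCα illustrates the risk. Its D463N and D463H forms are both primed and inactive. However, D463N holds ATP over 1,000-fold less tightly than wild type and behaves abnormally in cells, whereas D463H, roughly 100-fold weakened, retains or amplifies wild-type behavior. Reports from different groups are mixed, and the link to ATP occupancy is unproven, so test whether anything similar applies to your enzyme.

1. Make several replacements for the aspartate and confirm that each is inactive. Do not assume histidine will be best. Check any activating phosphorylation too, especially if you try the ATP-binding lysine.
2. Measure ATP and ADP binding for each variant and wild type. Microscale thermophoresis works with 50–100 nM labeled full-length protein in 10 mM MgCl₂, with nucleotide diluted twofold from millimolar levels. If binding never saturates, give a lower limit for Kd. Even weak binders can show a thermal shift, so one concentration will not do.
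3. Estimate the ATP-bound fraction from [ATP]/([ATP] + Kd), using a concentration appropriate to root cytosol. This leaves out competition from ADP.
4. Compare localization, fractionation, and stimulus-induced turnover in seedlings. The variant closest to wild type deserves the most weight.
5. Measure hairs in null plants carrying at least two inactive variants, wild type, or empty vector, choosing expressing lines with similar protein levels.

If any inactive variant restores elongation, catalysis is unnecessary in those plants. Check for unusually long hairs at native expression, which could signal a bypass. If all fail, including a normally regulated one, your claim is stronger. Add acute inhibition if a suitable compound exists, bearing in mind that ATP competitors affect conformation as well.

If you must submit now, write that this variant failed to complement, through either lost catalysis or altered conformation.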